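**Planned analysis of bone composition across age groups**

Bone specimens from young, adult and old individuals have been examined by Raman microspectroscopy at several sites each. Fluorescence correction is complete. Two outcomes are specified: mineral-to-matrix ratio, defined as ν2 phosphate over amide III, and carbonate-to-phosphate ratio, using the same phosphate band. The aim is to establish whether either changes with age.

Phosphate will be separated from the neighbouring organic shoulder by fitting five non-negative Gaussians across 375–500 cm⁻¹. One, constrained to 388–397 cm⁻¹, will represent matrix. Four, initialised at 420, 430, 450 and 460 cm⁻¹ with bounded widths, will represent phosphate. Only these four will enter the ν2 total, each contributing 1.0645 × height × full width at half maximum.

This is necessary because the shoulder, at roughly 380–410 cm⁻¹, would otherwise raise the first outcome and depress the second. The error is greatest in the least mineralised tissue and could distort an age trend. Using the shoulder as a baseline point would remove true signal, so any residual background will be defined at 370–378 and 495–505 cm⁻¹.

Centres and widths will be estimated from the average spectrum and held nearly constant for individual fits. As the approach has had limited validation, we will confirm flat residuals across the shoulder, totals insensitive to initial values, and an organic area that varies with amide III. Should fitting prove unstable, we will integrate 410–460 cm⁻¹ and disclose the remaining organic bias.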